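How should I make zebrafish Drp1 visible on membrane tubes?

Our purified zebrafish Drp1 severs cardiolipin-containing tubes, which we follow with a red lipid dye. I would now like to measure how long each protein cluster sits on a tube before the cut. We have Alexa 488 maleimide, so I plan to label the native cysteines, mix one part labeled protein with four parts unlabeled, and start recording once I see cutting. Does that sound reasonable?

Best answer: Test the labeled protein by itself first. Your unlabeled majority could make every cut while the fluorescence misses working scaffolds.

In human isoform 3, Alexa 488 maleimide (tenfold excess, one hour, room temperature) essentially abolishes lipid-stimulated GTPase activity. BODIPY-FL iodoacetamide can preserve it but may cause aggregation, and severing with it is unproven. GFP impairs either terminus, although a C-terminal monomeric EGFP fusion mixed 1:1 with unlabeled protein is one working option. Labs get mixed results, including on which terminus is better, so compare candidates for your species:

1. Prepare both fusions and the BODIPY conjugate, and check solubility and aggregation.
2. Assay each alone beside wild type, using 1 µM protein and 1 mM GTP in magnesium-containing buffer, with and without 100 µM lipid as liposomes (25:75 cardiolipin:DOPC). Follow phosphate release with malachite green.
3. Divide the rate with liposomes by the rate without. Reject ratios near one, and compare absolute rates too.
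4. Incubate each probe alone with tubes for ten minutes, wash, and confirm binding.

Only then mix, and compare cutting with unlabeled protein at matched tube radii.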